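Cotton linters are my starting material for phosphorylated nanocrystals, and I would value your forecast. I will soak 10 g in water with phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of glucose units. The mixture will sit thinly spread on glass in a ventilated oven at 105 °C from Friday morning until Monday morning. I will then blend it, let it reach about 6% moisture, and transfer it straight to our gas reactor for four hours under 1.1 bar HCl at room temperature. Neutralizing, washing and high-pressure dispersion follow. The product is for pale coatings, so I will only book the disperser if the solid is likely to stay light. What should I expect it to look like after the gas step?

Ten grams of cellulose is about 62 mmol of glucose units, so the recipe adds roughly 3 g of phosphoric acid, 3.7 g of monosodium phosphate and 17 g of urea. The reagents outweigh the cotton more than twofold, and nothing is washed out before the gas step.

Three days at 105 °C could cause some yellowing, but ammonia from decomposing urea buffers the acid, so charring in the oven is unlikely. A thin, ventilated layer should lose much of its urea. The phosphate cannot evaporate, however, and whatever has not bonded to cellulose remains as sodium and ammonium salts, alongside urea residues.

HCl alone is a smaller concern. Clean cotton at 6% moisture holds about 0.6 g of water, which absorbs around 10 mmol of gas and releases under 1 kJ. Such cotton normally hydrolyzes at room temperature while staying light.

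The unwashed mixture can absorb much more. Its phosphates can consume roughly 60 mmol, or about 2 g of HCl, but acid uptake alone does not tell us the color. The larger unknown is whether the urea residues amount to grams or traces. Friday morning to Monday morning is about 72 hours, and a thin layer in moving air lets volatile products escape throughout, which favors a complete cure.

That is as far as the stated conditions take the argument, and the rest comes from a small amount of experimental evidence. At 105 °C, this mixture finishes losing urea and its unstable products within two to three days. Material taken out too early turns black in HCl, apparently because of those residues. Fully cured material tolerates the gas with its phosphate salts still present, and any existing tint deepens only a little.

Your cure is long enough, so the solid is very likely to emerge off-white or faintly brown. Book the disperser and run the sequence as written. Exposing a pinch to the gas first is an optional safeguard.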